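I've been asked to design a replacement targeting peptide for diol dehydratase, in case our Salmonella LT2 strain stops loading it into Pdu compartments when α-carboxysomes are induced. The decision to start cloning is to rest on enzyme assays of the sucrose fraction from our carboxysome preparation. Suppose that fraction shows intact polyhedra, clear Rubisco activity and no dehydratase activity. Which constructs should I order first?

The dehydratase reading would come from a carboxysome preparation, and that changes its meaning. In LT2 making both compartments, this procedure gives Rubisco activity without detectable dehydratase activity, even though the Pdu procedure recovers active dehydratase from such cells. I could spend weeks repairing targeting that already works.

The polyhedra wouldn't rescue the argument. Both procedures give intact particles averaging about 120–130 nm, and both preparations contain carboxysome shell proteins, so either can pass for the whole population. Probably the enzymes sit in mostly separate particles and each procedure picks out one set, though each might instead damage the other compartment.

Before designing anything, I need a culture divided ahead of lysis, with half taken through our carboxysome protocol and half through the standard Pdu protocol, neither altered. Then I'll measure Rubisco and dehydratase in each at equal protein. If dehydratase activity appears in the Pdu preparation, the blank sucrose fraction gives me no reason to replace the peptide. The construct order waits until I have that measurement.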